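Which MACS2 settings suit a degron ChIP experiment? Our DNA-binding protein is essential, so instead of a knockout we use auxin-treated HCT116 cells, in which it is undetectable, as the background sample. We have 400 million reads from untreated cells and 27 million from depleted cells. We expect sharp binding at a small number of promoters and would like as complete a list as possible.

Most people supply both whole files and trust MACS2's scaling, but with your imbalance that can lose about half the peaks that actual subsampling finds. Instead, make five random subsets of about 32 million untreated reads (`samtools view -b -s 1.08`, varying the leading seed) and call each against the depleted sample. Then check completeness: repeat with `-p 0.001 --scale-to large --nomodel --extsize L` (L is fragment length), run irreproducible discovery rate analysis on every pair, and see whether peaks consistently passing 0.01 match your first lists. The effect isn't widely tested, so compare a whole-file run too.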